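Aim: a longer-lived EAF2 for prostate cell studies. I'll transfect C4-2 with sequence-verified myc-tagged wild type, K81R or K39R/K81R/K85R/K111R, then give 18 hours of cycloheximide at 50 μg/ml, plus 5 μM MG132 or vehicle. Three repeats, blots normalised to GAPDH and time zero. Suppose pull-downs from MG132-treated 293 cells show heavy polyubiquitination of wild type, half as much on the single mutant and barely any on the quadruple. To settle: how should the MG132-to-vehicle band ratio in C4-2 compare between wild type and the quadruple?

With synthesis blocked, the MG132-to-vehicle ratio measures how much protein the inhibitor saves from degradation. As a rough illustration, a wild-type half-life of 6 hours leaves 12% after 18 hours. If MG132 preserves 70%, the ratio is about 6. A mutant with a 24-hour half-life retains about 60% unaided, so even perfect rescue gives only 1.7.

One concern is that the arginines alter folding. They preserve charge, however, and lysines accessible to a ligase are usually exposed. Substantial misfolding would also tend to promote ubiquitination on the remaining lysines, whereas the conjugates nearly disappear. To erase the difference, the mutant would need a ubiquitin-independent route, or different attachment sites in C4-2, supporting degradation about as fast as that of wild type. That is possible, but nothing here points to it.

The long chase also deserves a check. Cycloheximide stops replacement of ubiquitin and short-lived ligases, while MG132 inhibition may be incomplete, so both decay and rescue could weaken late. Yet even if degradation stopped at 12 hours, the illustrative wild type would be down to 25%, against about 70% for the mutant. The contrast would shrink but keep its direction. Conversely, faster turnover could push the wild-type vehicle band into background, making its ratio a lower bound. The comparison would be lost only if both proteins vanished, which would require a mutant half-life below roughly 4 hours despite barely any ubiquitination.

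The ratio should therefore be clearly higher for wild type, probably severalfold, and closer to 1 for the quadruple mutant, with K81R likely in between. The quadruple's smaller rescue should accompany greater retention in the vehicle lane relative to time zero, which is the direct evidence of a longer-lived EAF2.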